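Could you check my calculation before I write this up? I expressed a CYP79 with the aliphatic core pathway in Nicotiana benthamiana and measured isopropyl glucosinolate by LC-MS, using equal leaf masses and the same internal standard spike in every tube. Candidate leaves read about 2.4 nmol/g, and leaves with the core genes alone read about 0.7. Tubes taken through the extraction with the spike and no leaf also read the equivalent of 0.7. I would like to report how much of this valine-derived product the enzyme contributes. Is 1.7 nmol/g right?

Yes, go ahead and subtract.

Subtraction misleads when the living leaf makes the background, as it does with benzyl glucosinolate. An active CYP79 can suppress that production, so the control overstates what the host contributes in candidate leaves. In that case you would need unsubtracted values and a second control with an active enzyme of different specificity.

Your tubes without leaf, however, give as much signal as your control leaves. The background is therefore entering during extraction or measurement, perhaps with the internal standard, and the plant adds nothing measurable. An enzyme expressed before harvest cannot suppress something added afterwards.

Take the candidate mean minus the control mean, which is 2.4 − 0.7 = 1.7 nmol/g. For independent plants, the standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of plants. Give a Welch confidence interval, and mention the reagent blank in your methods. If the interval lies above zero, you have support for valine use with this pathway in this host.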